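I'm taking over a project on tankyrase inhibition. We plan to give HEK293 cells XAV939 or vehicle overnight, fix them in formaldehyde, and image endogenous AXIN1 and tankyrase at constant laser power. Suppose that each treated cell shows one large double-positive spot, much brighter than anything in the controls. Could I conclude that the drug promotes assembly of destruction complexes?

The inference runs from proteins sharing a place to proteins forming their normal machine, in a line that permanently expresses a foreign gene. If that gene's product collects host proteins, anything that makes them more abundant may simply add to its collection. Nothing has to be transfected for this to happen.

Here the collector would be adenoviral E1B-55k. It can hold AXIN1, APC, DVL2 and tankyrase in a perinuclear aggregate of 1–4 µm, typically one per cell, and tankyrase inhibition brightens both my markers there. I could therefore mistake the loading of an existing aggregate for new assembly. Nobody knows whether these aggregates degrade β-catenin. Nor can I dismiss a spot for being perinuclear, especially as findings vary between labs. I have to test ours.

So brightness alone would show only local accumulation. To say more, I'll add an E1B-55k stain, set its threshold on cells lacking it, and build a three-dimensional mask with the enclosed cores filled. For at least 100 cells per condition, I'll report masked aggregates, remaining foci and diffuse signal separately. Then I'll repeat the treatment after two independent E1B-55k siRNAs and a control, checking depletion by immunoblot at about 72 hours and masking any leftover rods. I'll argue for assembly only if the response survives knockdown and also appears in an unrelated line without E1B-55k.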